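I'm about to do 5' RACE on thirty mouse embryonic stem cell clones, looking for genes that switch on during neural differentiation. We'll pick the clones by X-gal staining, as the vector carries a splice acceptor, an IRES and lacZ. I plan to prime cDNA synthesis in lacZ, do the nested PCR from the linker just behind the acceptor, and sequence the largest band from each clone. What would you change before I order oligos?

Your nested primer lies in a stretch that splicing could remove. Some IRES traps express their reporter while using a cryptic acceptor just ahead of it, discarding linker and IRES together. That isn't established for mouse cells, so test one staining clone.

Put every antisense primer inside lacZ, include a control without reverse transcriptase, and sequence all the bands, especially short ones. Read where host sequence meets vector. If only the intended junction appears, the linker primer suits that clone. If a downstream one appears, keep all the primers in lacZ.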